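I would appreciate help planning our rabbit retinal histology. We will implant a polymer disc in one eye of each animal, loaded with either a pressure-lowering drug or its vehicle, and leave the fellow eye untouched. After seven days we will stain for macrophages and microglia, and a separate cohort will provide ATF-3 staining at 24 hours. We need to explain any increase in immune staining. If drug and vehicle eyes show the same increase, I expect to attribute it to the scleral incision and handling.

A count from an implanted eye contains the response to the operation together with any response to what was left inside. Your two groups share both, and the fellow eye has neither, so equal increases cannot identify the incision as the source.

A vehicle-loaded carrier can contribute. Beside the rat spine, a collagen sponge holding only buffer increases macrophages in nearby ganglia and nerves beyond the surgical level at one week. Those cells may come to resorb collagen or repair tissue. Whether your polymer does anything comparable in the eye is something your experiment should establish.

1. Randomise rabbits to surgery alone, vehicle disc or drug disc. Give the first group the same incision, manipulation, closure and postoperative medication. About five animals per group is a reasonable start.

2. Collect all eyes for immune staining on day 7. Take evenly spaced sections through matched retinal regions, including regions the disc does not touch.

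3. Use a macrophage and microglial antibody validated in rabbit. Count positive cells per tissue area on coded slides, and average within each animal. Do not substitute bulk CD68 mRNA, which can be inconclusive when counts show an excess.

4. Analyse ATF-3 separately. With the spinal sponge, it rises similarly at 24 hours whether or not the implant is present, so it cannot settle where later macrophages come from.

5. Compare vehicle discs with surgery alone. Assign a clear excess to disc plus vehicle, without inferring damage from numbers alone. Otherwise, state that no implant effect was detected at day 7 with that sample size.

6. Compare drug discs with vehicle discs to find what the drug adds.

With your present groups, you would have to describe a shared increase as the combined effect of surgery and implant. Since your aim is to explain the staining, add the surgery-only rabbits before booking the operations.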